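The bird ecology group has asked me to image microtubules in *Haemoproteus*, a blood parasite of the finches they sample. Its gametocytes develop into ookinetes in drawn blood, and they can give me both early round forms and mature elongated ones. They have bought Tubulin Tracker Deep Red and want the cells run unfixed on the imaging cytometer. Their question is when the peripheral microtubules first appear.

I need to know whether a dark cell lacks microtubules or merely lacks dye. In *Plasmodium berghei*, young zygotes take up this probe, yet day-old ookinetes barely stain until partially permeabilized. Something similar here would hide the very structure I am trying to date. That observation is only qualitative, other labs have had varying outcomes, and this is another genus, so I must test it myself.

At each time point I will keep one aliquot intact and treat another with 250 µg/mL lysophosphatidylcholine for 2 minutes, followed by a wash. Both will then get the probe at 1:2000 for 45 minutes at room temperature. I will identify parasites independently of tubulin fluorescence so that unstained ones still count.

If only treated ookinetes show a peripheral array, entry is probably limiting. I expect incomplete labeling and will note the percentage. If very few stain, I will adjust dose and time, choosing the gentlest effective condition that preserves shape. Fixed-cell immunofluorescence will verify the timing. I cannot assume the treated cells are alive.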